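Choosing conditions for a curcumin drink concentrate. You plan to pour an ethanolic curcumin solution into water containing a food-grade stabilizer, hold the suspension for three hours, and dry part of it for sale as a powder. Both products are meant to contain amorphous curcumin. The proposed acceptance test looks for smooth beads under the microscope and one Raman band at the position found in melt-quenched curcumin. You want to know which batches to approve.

A quick pass on this test could approve crystalline material as amorphous. Moving away from the stock crystal's band position counts only against that particular form. Another form can coincide with the melt, as one does in dried (S)-ibuprofen precipitate. Smooth beads are also inconclusive, since round, wet particles can contain crystals. Whether your curcumin recipe has either problem is something to establish as follows.

1. Prepare references. Record the stock crystals, any other available forms, the stabilizer and undegraded melt-quenched curcumin. Use near-infrared excitation at low power to limit fluorescence and heating.
2. Sample the wet product just after mixing and at three hours. Take suspended material and sediment separately, and examine them promptly. An early pass does not cover the whole holding period.
3. Compare full spectra. Include the C–H region at 2850–3100 cm⁻¹, account for solvent and stabilizer, and look for bands that are absent from the melt reference or broader in it.
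4. Test the same particles for order. Begin with crossed polarizers, rotating the slide so that a crystal in a dark orientation is not overlooked. Do not substitute a negative second harmonic image, because centrosymmetric crystals escape that technique.
5. Resolve warning signs. If particles with the melt's marker show birefringence, extra bands or sharper bands, remove that marker from the acceptance test and confirm by powder diffraction.
6. Examine the dried powder separately, by full-range Raman and diffraction. Any unfamiliar form could have developed in the tank or perhaps only on the filter or in the dryer, but the powder fails either way, and the suspension is judged on its own wet samples.

Approve each product when its curcumin spectrum matches the melt reference throughout and its test for order is negative. Hold any batch supported only by bead shape and a single band.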